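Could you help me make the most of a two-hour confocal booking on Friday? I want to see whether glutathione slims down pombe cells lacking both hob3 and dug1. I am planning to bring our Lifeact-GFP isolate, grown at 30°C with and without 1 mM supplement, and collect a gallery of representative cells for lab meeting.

Bring untagged cells and measure their width at the septum after calcofluor staining. Glutathione returns the untagged double mutant to about normal width, whereas your Lifeact-GFP isolate should look unchanged, so a gallery could hide a working treatment. Include untagged wild type and hob3∆ too, expecting no narrowing in hob3∆ while its glutathione-degrading enzyme is intact. Run all three with and without supplement in three biological replicates, since deleting dug1 already repairs much of the shape. Present untreated minus treated width for each strain at lab meeting.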